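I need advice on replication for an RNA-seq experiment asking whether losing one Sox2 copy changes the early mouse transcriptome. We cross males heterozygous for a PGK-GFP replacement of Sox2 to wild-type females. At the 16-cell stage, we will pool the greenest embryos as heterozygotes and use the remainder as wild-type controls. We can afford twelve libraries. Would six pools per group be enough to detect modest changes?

Fix the group labels before choosing the replication. A PGK cassette can follow its host's zygotic timing, appearing around eight cells at Pou5f1 but only in blastocysts at Sox2. Your greenest morulae may simply have the most autofluorescence.

If d is the fraction of carriers detected, 0.5d of all embryos are true positives, and carriers make up (1 − d)/(2 − d) of the dark pool. With d near zero, about half your controls are heterozygous. Both groups could then contain the same mixture, which no number of libraries will rescue.

First, image individually cultured embryos alongside noncarriers through E4.5 and genotype them. The timing rule is qualitative and comes from only two loci, so your allele needs this check.

If blastocysts suit your question, collect at the earliest clean separation, probably near E4.5, and confirm that about half are green. If you need the 16-cell stage, prepare embryos singly and assign genotypes with a validated DNA assay on part of each lysate. Then estimate variance from correctly labelled samples and calculate the replication you need.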